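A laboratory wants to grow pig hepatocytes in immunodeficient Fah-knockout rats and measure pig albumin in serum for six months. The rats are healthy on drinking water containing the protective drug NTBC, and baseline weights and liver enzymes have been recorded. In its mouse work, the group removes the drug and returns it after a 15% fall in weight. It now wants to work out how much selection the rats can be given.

Restore NTBC on fixed dates, with 7 days at 0.2 mg/L followed by 4 days at 5 mg/L, starting a week before transplantation.

To derive this, note that NTBC shortage injures host cells while sparing donor cells. Let T be the time until injury becomes irreversible, and W the time until weight crosses the threshold. Weight-guided rescue requires W < T in every cycle.

Mice survive withdrawal for weeks, so this usually holds. Rats survive roughly ten days, and their weight tracks injury poorly, so it often fails. If each rescue succeeds with probability p, survival over n cycles is roughly pⁿ, and occasional misses compound.

A low dose lengthens T but remains lethal if continued, and does not guarantee W < T. Therefore, replace W with a fixed duration D < T, calibrated over repeated cycles. At nine days, expect to lose about half.

Evidence is limited, concerns human grafts after retrorsine, and does not isolate scheduling. Check survival, enzymes and fibrosis in untransplanted rats first. Illness or weight loss may shorten D, but nothing lengthens it.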